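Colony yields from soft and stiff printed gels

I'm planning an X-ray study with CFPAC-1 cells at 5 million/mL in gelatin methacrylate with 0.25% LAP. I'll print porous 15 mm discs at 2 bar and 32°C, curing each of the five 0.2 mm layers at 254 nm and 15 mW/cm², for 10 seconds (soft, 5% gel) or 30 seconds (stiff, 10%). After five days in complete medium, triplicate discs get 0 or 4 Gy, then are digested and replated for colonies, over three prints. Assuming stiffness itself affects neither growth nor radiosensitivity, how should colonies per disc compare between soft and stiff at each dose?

Let's begin with what a colony tells us: one cell came out of the disc still able to divide repeatedly. Anything that destroys that ability counts just like X-ray killing. Extrusion and LAP radicals will cost us some cells, but usually leave plenty. The bigger concern is the lamp, because 254 nm is germicidal UVC, absorbed directly by DNA.

We deliver 150 mJ/cm² per soft layer and 450 mJ/cm² per stiff layer. As a rough scale, around 1 mJ/cm² already removes much of the colony-forming ability of unshielded mammalian cells. Could the ink protect them? LAP and the gel do absorb here, but each layer is only 0.2 mm thick and is illuminated directly. Even if only a few percent reaches its underside, those cells receive several damaging doses' worth. The denser gel shields somewhat more, but starts with triple the exposure. Survivors should be largely confined to the best-shaded spots.

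Would five days rescue us? Rare survivors could multiply, but lethally damaged cells will die or remain arrested. Some may still pass a live/dead stain, so the discs could look better than their colony yield. With no stiffness effect whatsoever, we could still see an apparent stiffness difference, already present at 0 Gy.

So we should expect very low yields from both gels, with stiff most likely below soft at both doses and possibly zero in both. If enough cells survive to count, 4 Gy should reduce each by a similar fraction, unless the UVC history alters their response. More likely, the controls will be too depleted to give trustworthy surviving fractions. We should cure at 405 nm, which LAP supports, match the light exposure between gels, and recheck stiffness and unirradiated colony yield. Only then should we expect similar yields, with each gel normalized to its own 0 Gy control.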